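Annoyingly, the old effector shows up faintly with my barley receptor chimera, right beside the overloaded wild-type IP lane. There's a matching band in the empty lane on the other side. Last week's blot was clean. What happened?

Almost certainly, some wild-type IP spilled into both neighbouring wells. An empty lane has no sample of its own, so a matching band there points to spillover, and last week's clean blot agrees. This gives you no reason to think the chimera has started binding the old effector.

Rerun the leftover eluates before repeating any infiltrations. Load about a fifth to a tenth as much wild-type IP, keep the chimera amount the same, and separate them with two lanes of sample buffer. Rinse the wells, fill them no more than about two thirds, and load the wild type last with a fresh tip, starting the run promptly. Take an exposure at least as long as the one that showed the faint band, and check that the chimera itself was recovered and the effector is present in its input, so that a blank lane means something.

If the band disappears, carry on and use the rerun for your figure. If it stays with the chimera while the spacer lanes are clean, the tube may have picked up some wild-type sample, so repeat the IP from fresh tissue. Do the same if you have no eluate left. I'd only consider weak residual binding if the band returns in independent, well-spaced IPs at a level above your negative control.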